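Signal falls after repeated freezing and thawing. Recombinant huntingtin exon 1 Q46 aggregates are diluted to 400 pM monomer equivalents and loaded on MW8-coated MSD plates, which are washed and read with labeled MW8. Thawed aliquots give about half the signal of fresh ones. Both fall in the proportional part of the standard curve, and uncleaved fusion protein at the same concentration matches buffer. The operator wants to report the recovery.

Calculate recovery from the standard curve as usual. A concentration this low would be a problem in MW8/MW8 TR-FRET, which has no wash and needs roughly 40 nM aggregate to rise above blank. These samples were read by washed electrochemiluminescence, where the same pair reaches tens of picomolar. Both readings are within the proportional range, so the decrease can be taken at face value.

1. Interpolate the fresh and thawed samples against the standards on the same plate.
2. Correct each for its dilution.
3. Divide the thawed value by the fresh value and multiply by 100.
4. Report the mean and spread across independently treated aliquots.

Keep the present dilution. Raising the concentration into the nanomolar range could let unaggregated protein contribute, since it begins to register in this format at about 1–20 nM.

Describe the result as recovery of MW8-reactive aggregate. The assay alone does not show whether the missing material stuck to the tube, clumped or changed structure.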